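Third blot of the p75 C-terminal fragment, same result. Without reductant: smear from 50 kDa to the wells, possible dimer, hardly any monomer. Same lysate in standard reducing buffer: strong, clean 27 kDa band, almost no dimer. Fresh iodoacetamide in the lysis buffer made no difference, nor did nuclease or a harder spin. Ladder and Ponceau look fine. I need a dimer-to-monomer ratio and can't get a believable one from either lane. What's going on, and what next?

Without reductant, your fragment is probably trapped in large aggregates that hide the monomer. Standard buffer clears them but also breaks the dimer, so neither lane gives a ratio.

- Try sample buffer with 1% β-mercaptoethanol instead of the usual 5%, which can clear the smear while sparing the transmembrane disulfide. Keep the iodoacetamide, and don't substitute DTT.
- The best concentration may vary, so run 0%, 1% and 5% with empty lanes between, since reductant diffuses. Go lower if the dimer disappears, slightly higher if smearing persists. A transmembrane cysteine mutant (C257A in rat) tests the dimer's identity.
- Keep heating and time in buffer identical, treat ratios as relative, and report the concentration.
- If it still smears, compare room temperature for 30 minutes, 70 °C for ten and 95 °C for five, lower expression if transfected, and wash cells with 20 mM N-ethylmaleimide before lysis.
- Otherwise, crosslink intact cells with 0.25 to 1 mM DSS for 30 minutes, quench with Tris and run reduced for a relative ratio.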